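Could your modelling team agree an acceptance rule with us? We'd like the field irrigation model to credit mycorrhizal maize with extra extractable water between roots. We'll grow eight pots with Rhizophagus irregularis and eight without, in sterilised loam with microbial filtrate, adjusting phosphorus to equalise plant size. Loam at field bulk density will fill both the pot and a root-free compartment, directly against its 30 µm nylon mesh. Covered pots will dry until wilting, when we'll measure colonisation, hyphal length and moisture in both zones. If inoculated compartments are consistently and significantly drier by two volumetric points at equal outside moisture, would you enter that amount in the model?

The model needs water that roots could not otherwise reach through continuous field soil, so much depends on whether the uninoculated pots represent that soil fairly.

Sterilisation releases nutrients and removes microbes, but both groups share it and receive filtrate. Phosphorus can alter rooting as well as plant size, although comparing at equal outside moisture removes much of the effect of differing demand. Covers suppress evaporation, and field bulk density gives a reasonably realistic pore structure.

What does the mesh do besides excluding roots? It interrupts the soil. Openings of 30 µm empty at suctions of roughly 10 kPa, whereas wilting occurs near 1,500 kPa. For most of the drying period, liquid must therefore cross by whatever grain contacts and films survive around the nylon. Packing loam directly against it helps, but fine particles may not bridge it well, and shrinkage can break those contacts.

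Would that affect both groups equally? Probably not, because hyphae cross the mesh and can carry water within or along themselves. Control compartments could stay wet behind an artificial barrier while inoculated ones drain. In the field, that same water might simply flow to the roots through the loam. A consistent, significant difference of two points could thus appear with little or no field benefit, and neither colonisation nor hyphal length would expose it. Applied over a metre of rooting depth, it would credit the crop with 20 mm that might not exist.

I would not enter the amount on that rule. First, dry plant-free loam columns from one end, with and without the mesh, at about the pots' drying rate, and compare moisture behind the mesh position at equal moisture in front. If the mesh holds back a negligible fraction of two points down to wilting moisture, I would accept your result as a provisional credit for that loam and comparable root spacing. If it holds back appreciably more, the credit should instead come from mesh-free pots, comparing moisture remaining between roots at the same plant water stress.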